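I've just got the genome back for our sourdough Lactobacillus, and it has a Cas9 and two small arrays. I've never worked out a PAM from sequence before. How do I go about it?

Find what the spacers target, then look for a shared motif beside those matches.

1. Extract and orient both arrays with CRISPRCasFinder, confirming the direction against a characterized related repeat. Check that their repeats match, since one could belong to another system.
2. Line up the spacers. If nearly all share several bases at one end, return those to the repeat, since they add mismatches and can hide the PAM.
3. Search the spacers against NCBI phage, plasmid and lactobacilli sequences, plus IMG/VR, using blastn-short. Keep nearly full-length hits with up to three mismatches, discarding other CRISPR arrays.
4. Orient each target like its spacer and collect ten bases on each side, removing duplicates.
5. Run the flanks through WebLogo. A Cas9 PAM should appear on the 3′ side.

Small arrays often give too few hits, so if you have fewer than about ten, add spacers from strains with nearly identical Cas9 proteins. Confirm your candidate by plasmid interference, or screen a randomized PAM library if no motif emerges.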